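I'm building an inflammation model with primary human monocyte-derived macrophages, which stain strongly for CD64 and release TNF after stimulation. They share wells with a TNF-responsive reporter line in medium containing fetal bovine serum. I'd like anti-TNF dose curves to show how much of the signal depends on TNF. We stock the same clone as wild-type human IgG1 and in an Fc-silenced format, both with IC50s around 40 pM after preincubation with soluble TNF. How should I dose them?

Titrate both from about 80 nM, provisionally expecting an IC50 near 40 pM for wild type and 200-800 pM for the silenced format. Dosing the silenced antibody from its soluble value could leave residual signaling that you would wrongly call TNF-independent.

Your macrophages will keep releasing cytokine right beside its receptors, which appears harder to block than a preincubated dose, even at equal bulk concentrations. Wild-type IgG1 can compensate by binding CD64 at the source. The likely outcome is that it holds its potency while the silenced version loses about tenfold.

1. Collect cell-free medium from stimulated macrophages, premix it with each antibody, and measure baseline IC50s on your reporters.
2. Confirm CD64 for each donor. Choose cell numbers that keep the reporter below saturation, and check that the stimulus alone does not activate it.
3. Follow an antibody-free co-culture over time to find the peak.
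4. Prepare twelve threefold dilutions, starting at 100 times the highest expected IC50. For your present baseline, that is 100 × 20 × 40 pM, or 80 nM. Add them with the stimulus and read at the peak.
5. Fit four-parameter curves and average log IC50s across donors. Report each format's change from baseline as well as their ratio. Estimate TNF dependence only from a clear plateau of inhibition.
6. Measure TNF transcripts to detect changes in production. Then block CD64, which should move the wild-type curve toward the silenced one if anchoring is responsible.

These numbers are extrapolated from IL-23 made by a single cell line, and the explanation remains an inference. TNF also has a membrane-bound form that may behave differently, so treat your first donor as range-finding. If you later switch to human serum, repeat the titration, because its IgG competes for CD64 and could reduce the wild type's advantage.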